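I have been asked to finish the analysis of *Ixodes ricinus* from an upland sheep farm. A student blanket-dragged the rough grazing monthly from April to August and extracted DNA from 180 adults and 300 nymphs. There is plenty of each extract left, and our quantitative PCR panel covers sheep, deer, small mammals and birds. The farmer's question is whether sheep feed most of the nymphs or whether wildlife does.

A questing adult can still carry DNA from the meal it took as a larva, two molts ago. Among laboratory-fed adults, that meal is picked up about as often overall as the nymphal one, and sometimes without it. If I find only vole DNA in an adult, the tick could still have fed on a sheep as a nymph. Counting it as a nymphal vole meal could understate the flock's role.

My adult results will therefore all read "larval or nymphal meal, stage unresolved." I will not let a strong signal, or my hunch that larvae prefer voles, decide the stage. The dragged nymphs have fed just once, so they can tell me about larval hosts.

At the bench, I will run three replicates per extract to catch scarce template. An adult with both sheep and vole keeps both, as long as the negatives are clean and the assays do not cross-react. A third host in an adult, or a second in a nymph, means checking for contamination or an interrupted feed.

For each stage, I will tally hosts once per tick and divide by total host detections. These are shares of detected meals. Bird blood contains far more DNA than sheep blood, but that does not guarantee better detection, so I will leave the counts unadjusted. I will also plot shares and detection rates by month, remembering that host signals can fade at different speeds.

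Then I can test the farmer's question. With sheep shares A in adults and L in nymphs, sheep supply about (A − fL)/(1 − f) of nymphal meals, where f is the larval fraction of adult detections. I must assume comparable cohorts and detectability. I will try widely spaced values of f, excluding any that make a share negative, and say "most" only if the answer always exceeds half.

Carryover estimates rest on little evidence, and other laboratories' results are mixed. I will check my answer against nymphs collected directly from sheep and wildlife.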